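Template-switching libraries are meant to capture the starting ends of RNAs. I read that they also collect false tags made from the copying primer, possibly because the enzyme treats the primer's end as it would an RNA's. A bulky cap on the primer suppresses them. What seems general is that reactions reach unintended sites, and their byproducts can pass for the real thing.

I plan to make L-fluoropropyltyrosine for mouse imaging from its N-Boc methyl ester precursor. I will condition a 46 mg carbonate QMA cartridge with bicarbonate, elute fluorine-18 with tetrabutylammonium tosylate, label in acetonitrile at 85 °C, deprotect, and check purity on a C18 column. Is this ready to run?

My hot mixture also has a second site within reach, so I should expect impostors. Base from the resin corresponds to the enzyme, the alpha proton is probably my exposed primer end, and the D enantiomer is my false tag. C18 would count it as L, and I would interpret scans of a nearly racemic mixture as those of one tracer.

So I must revise. Tosylate protects this ester hardly better than hydroxide, and bicarbonate conditioning raises the eluate's pH above what water alone gives. I will switch to the N-trityl tert-butyl ester, which on limited evidence can stay above 99% ee, probably partly through shielding. I will rinse the cartridge with just 2 mL of water, and add chiral HPLC of both precursor and product.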